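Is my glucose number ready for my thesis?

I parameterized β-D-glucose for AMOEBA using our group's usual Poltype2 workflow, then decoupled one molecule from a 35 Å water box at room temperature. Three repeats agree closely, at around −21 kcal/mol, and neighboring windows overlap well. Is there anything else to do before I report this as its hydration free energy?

Reporting that would probably understate hydration by about 5 kcal/mol. The usual workflow scales hydroxyl oxygen quadrupoles to 0.6–0.7, which suits small alcohols but weakens hydrogen bonds all around glucose. Compare your parameters with the gas-phase originals. If they were reduced, divide every affected quadrupole component by the factor applied, add no hydrogen scaling, and rerun. Expect roughly −26 kcal/mol. The customary reference, −25.5 for the anomer mixture, is uncertain, so also look for about 11 hydrogen bonds to water. Reserve these parameters for dilute work, since they worsen diffusion in concentrated solutions.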